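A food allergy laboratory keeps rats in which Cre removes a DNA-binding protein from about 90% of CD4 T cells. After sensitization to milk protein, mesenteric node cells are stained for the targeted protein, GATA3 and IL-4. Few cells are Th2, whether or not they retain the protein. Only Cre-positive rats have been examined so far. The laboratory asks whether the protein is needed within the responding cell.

**1. Does the match show that the protein is dispensable?**

It does not. Developing Th2 cells depend on one another's IL-4, so a defective majority can pull down the cells that escaped deletion. Examine equally sensitized Cre-negative rats. If the escapers fall below them, the match is inconclusive.

**2. Which experiment would decide?**

Make mixed marrow chimeras with markers that distinguish both donors and the host. The competent fraction is 1 − md, where m is the mutant share and d is deletion efficiency. An equal mix raises it from 10% to 55%. Allow at least eight weeks, confirm reconstitution, and sensitize. Compare the donors' GATA3+ IL-4+ frequencies with a paired test, excluding host cells.

**3. What must hold before the result can be read?**

Wild-type donor cells must respond robustly. The approach rests on limited mouse evidence, so check this against control-only rat chimeras. Continued mutant impairment then indicates an intrinsic defect, while full recovery suggests an environmental one. If both donors respond poorly, repeat with a smaller mutant share.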